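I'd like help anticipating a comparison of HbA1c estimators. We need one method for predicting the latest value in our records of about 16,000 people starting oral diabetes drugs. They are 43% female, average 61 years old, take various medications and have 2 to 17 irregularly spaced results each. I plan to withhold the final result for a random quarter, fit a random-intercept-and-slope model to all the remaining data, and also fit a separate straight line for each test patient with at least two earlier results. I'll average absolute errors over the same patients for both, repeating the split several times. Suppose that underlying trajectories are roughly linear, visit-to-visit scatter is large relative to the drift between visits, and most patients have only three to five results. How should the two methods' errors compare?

A mixed model pulls each patient's intercept and slope towards the population average, most strongly when that patient's results are few or noisy. A separate line takes those results at face value, so with only two to four earlier points it largely fits scatter and then extrapolates it.

Could differences in age, sex and medication make that borrowing harmful? They would have to produce trajectories so distinct that a few noisy readings estimated them better, whereas your drift is small relative to scatter. Differences between patients also enter the estimated random-effect variances, and patients with more results automatically get less shrinkage.

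The mixed model should therefore have clearly lower mean absolute error, consistently across splits. As a rough guide for evenly spaced visits, separate lines from two, three or four points give errors about 2.4, 1.8 and 1.6 times the floor set by scatter alone, against perhaps 1.1 to 1.3 for the mixed model. Closely spaced readings followed by a long gap will widen its advantage, while long records will narrow it.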